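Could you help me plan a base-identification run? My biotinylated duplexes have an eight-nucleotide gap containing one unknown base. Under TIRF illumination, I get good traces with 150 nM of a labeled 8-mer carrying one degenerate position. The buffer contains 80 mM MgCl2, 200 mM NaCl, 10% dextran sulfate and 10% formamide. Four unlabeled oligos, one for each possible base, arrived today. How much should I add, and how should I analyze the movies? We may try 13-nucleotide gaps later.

Above all, measure dwell time at every competitor concentration. At 100–600 nM, a complementary oligo can markedly shorten probe binding without a designed toehold. Treating it purely as a blocker of empty gaps would then overestimate your dwells.

1. On a known target, run separate titrations of matched and single-mismatch competitors, for example at 0, 100, 200, 450 and 600 nM. Expect much weaker suppression from the mismatch.

2. Fit each dwell distribution. You will often need two exponentials, giving the mean τ = (a₁τ₁ + a₂τ₂)/(a₁ + a₂), where a₁ and a₂ are the component populations.

3. Plot 1/τ against concentration C and try 1/τ = 1/τ₀ + kC. Obtain k from your data, because toehold-free rates from long duplexes may be far too slow.

4. Determine event frequency separately. Blocking lowers it, but so does missing brief events, so repeat with shorter exposures. Finish without competitor to test whether sites have been lost.

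5. Compare localizations per molecule. These reflect frequency multiplied by dwell, so their decline cannot be assigned to blocking alone.

6. Choose the concentration that best separates matched from mismatched competitor. A threefold excess, 450 nM for you, is a sensible start. Test all four competitors and call the base complementary to the one giving the fewest localizations. Exclude poorly sampled molecules and validate your calls on known targets.

For 13-nucleotide gaps, remember that each degenerate position dilutes the exact match fourfold. Start with probe/competitor at 0.5/1.5 µM for three degenerate positions, or 1/2 µM for five. Use a quenched probe to control background and 15–20% formamide to keep binding transient.

Active displacement is plausible but unproven, since blocking unresolved rebinding could look similar. Results across labs are mixed, and support is strongest for a short gap in buffer like yours. Repeat the titration whenever the gap or buffer changes, and adopt pure blocking if dwells remain constant.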